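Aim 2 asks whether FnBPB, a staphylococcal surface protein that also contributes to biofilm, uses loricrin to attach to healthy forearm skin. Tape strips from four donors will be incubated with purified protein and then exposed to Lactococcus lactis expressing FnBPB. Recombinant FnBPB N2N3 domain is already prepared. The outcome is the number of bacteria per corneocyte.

The primary comparison will be buffer against ClfB N2N3, which also binds loricrin. FnBPB's own domain will be secondary because, even without added zinc, it may capture bacterial FnBPB and replace the sites it covers. ClfA will be the nonbinding control, with all domains at 6 µM. For each donor, we will report 100 × treated mean / buffer mean and the fraction of bacteria in clumps. Inhibition by ClfB but not ClfA will support shared ligands. Unchanged counts with new clumps will suggest bridging, which remains unproven, and will not exclude loricrin.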